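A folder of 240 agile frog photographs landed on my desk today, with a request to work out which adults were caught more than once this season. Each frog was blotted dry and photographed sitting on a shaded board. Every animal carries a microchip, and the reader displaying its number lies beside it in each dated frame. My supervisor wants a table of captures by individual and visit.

Do dry, seated frogs give me any trouble here? They would if software had to recognise them by their markings. In that case, shadows from skin and muscle can pass for pigment and folded legs hide useful pattern, which is why one would photograph them underwater with a helper gently holding the legs back by the ankles.

These frogs, though, are identified by the chip numbers in the frames. Neither skin shadows nor posture can alter a number, so the pictures are adequate as they are, and extra handling would add nothing to this job.

I will transcribe the number and date from each image, storing the numbers as text to preserve every digit. I will compare them with the tagging register and reread any that disagree. If a display is illegible, I will consult the field sheet or flag the record as unresolved. After merging duplicates within visits, I will make one row per frog and one column per visit. Any frog present in two or more columns is a recapture.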